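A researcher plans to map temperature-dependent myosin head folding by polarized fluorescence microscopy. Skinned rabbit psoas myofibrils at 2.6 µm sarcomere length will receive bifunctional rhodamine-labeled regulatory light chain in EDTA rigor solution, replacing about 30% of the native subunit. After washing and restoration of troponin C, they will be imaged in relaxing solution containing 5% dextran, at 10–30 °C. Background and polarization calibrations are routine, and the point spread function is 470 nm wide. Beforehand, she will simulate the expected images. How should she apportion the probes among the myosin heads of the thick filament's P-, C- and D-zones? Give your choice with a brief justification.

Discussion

Each zone contributes to the image according to its number of heads multiplied by the fraction labeled, with orientation and optical blur then determining the polarized intensities. A half filament has about 49 crowns. Taking roughly 3 in the P-zone, 27 in the C-zone and 19 in the D-zone gives shares of 6%, 55% and 39%. These are also the probe shares only if exchange is uniform, which a 30% average does not establish.

Restricted diffusion is unlikely to bias them, because a myofibril is only about a micrometer across and the small light chain enters from the sides. Myosin-binding protein C could protect light chains by stabilizing folded heads, but exchange occurs in rigor, where that folding is largely disrupted. Dextran and the temperature series come afterward and should not redistribute bound probes.

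Rigor does introduce another distinction. The half sarcomere is 1.3 µm long and psoas thin filaments extend about 1.1 µm, so their tips stop about 0.2 µm from the M-line. Heads occupy approximately 0.08 to 0.8 µm. Nearly all C- and D-zone heads can therefore bind actin during exchange, whereas P-zone heads cannot. Attachment constrains the paired lever arms and may alter light chain release, so the P-zone could label differently.

For the two large zones, this matters little. Eliminating P-zone labeling gives shares of 0%, 59% and 41%, while doubling it gives about 12%, 52% and 37%. For the P-zone itself it matters considerably, because the 470 nm point spread function mixes its signal with that of its neighbors, and an incorrect weight would be interpreted as different folding.

She should apportion probes by head count, approximately 6:55:39, with equal labeling in the C- and D-zones. As the single precaution, she should leave P-zone efficiency adjustable and constrain it with the orientation-independent total intensity profile before interpreting folding there. Confidence is high for the C-to-D ratio and only moderate for the P-zone share.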